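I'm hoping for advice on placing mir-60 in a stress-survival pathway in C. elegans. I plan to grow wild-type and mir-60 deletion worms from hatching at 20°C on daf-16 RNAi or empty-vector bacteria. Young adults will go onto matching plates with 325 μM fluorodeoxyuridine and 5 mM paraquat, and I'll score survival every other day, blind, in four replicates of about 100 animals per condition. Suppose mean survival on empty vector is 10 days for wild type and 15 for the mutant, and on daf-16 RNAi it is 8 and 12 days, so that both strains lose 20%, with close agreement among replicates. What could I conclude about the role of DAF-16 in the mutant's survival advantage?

The useful comparison is the mutant's proportional advantage, which is 50% on empty vector (15 versus 10 days) and still 50% on daf-16 RNAi (12 versus 8). If the deletion protected worms mainly through DAF-16, reducing DAF-16 should pull the mutant towards wild type.

RNAi leaves some activity, so could the remainder be sustaining the advantage? That would be a serious possibility if the treatment had done nothing, or had spared the mutant. Here it reproducibly costs both strains 20%, so DAF-16 has been lowered enough to limit survival in each. The remainder would have to be too little for normal resistance yet sufficient for the entire proportional benefit. Formally excluding that would take a null allele, but it is a strained explanation when the ratio has not moved at all.

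You could reasonably conclude that DAF-16 supports paraquat survival to a similar degree in both strains, and that the advantage from losing mir-60 arises largely independently of it.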